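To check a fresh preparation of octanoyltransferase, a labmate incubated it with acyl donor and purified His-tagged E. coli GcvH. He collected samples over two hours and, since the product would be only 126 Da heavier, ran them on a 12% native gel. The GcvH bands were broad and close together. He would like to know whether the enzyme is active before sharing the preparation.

The acceptor is GcvH, a small acidic protein whose mobility in SDS has little to do with small changes in mass. Passing over SDS-PAGE therefore cost him the easier readout. On a standard 12% SDS gel, octanoylated GcvH travels visibly ahead of the apo form, although the reason for the shift is unproven.

He should repeat the incubation and transfer each sample directly into SDS loading buffer, to 1× final. Before running the series, he should mix apo protein with the two-hour sample and adjust loading and run length to resolve the pair. Apo and no-enzyme lanes identify the starting band more reliably than the ladder does. A lower band that grows with time, and only with enzyme, indicates activity, and intact mass can confirm its identity.

If his donor is octanoyl-ACP, he also needs a donor-only lane, because E. coli ACP appears near 18 kDa and can be mistaken for GcvH. A higher-percentage native gel might work too, but he would have to test it with modified and unmodified standards.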